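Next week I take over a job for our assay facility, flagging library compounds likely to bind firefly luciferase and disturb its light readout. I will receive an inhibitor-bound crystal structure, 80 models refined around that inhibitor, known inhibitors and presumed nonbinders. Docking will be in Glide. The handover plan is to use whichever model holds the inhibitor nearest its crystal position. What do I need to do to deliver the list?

A rushed list would treat one well-placed inhibitor as proof that the pocket ranks other compounds well. For β2-adrenergic and adenosine A2A receptors, ligand-directed refinement followed by ICM screening yields some faithful-looking models that lose to the crystal and some differently posed ones that beat it. I can't assume luciferase in Glide behaves likewise, but if it does, I could discard my best model.

So I need to test the pose criterion. I'll take the top 25 models on equally weighted, normalized docking and protein-quality scores, and tabulate their contacts by residue and type. I'll cluster at about 0.6, using one minus the fraction of a pair's combined contacts that they share.

Then I'll screen the crystal, three near-crystal models and three cluster leaders that fail the criterion, keeping each compound's best of three dockings. Half the inhibitors and nonbinders will choose each group's champion. The untouched half will compare them, with bootstrapping for noise.

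A win for the crystal means I use it. Failing that, a win or tie for the near-crystal group keeps the criterion. If a rejected model leads beyond noise, I'll drop the criterion and try the cluster leaders first.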